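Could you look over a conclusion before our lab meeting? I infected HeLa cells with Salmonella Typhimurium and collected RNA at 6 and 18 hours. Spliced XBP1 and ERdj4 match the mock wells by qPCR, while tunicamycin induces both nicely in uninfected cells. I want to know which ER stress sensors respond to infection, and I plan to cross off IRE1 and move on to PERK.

Mark IRE1 as undetermined. Infection can deplete RTCB, the ligase that finishes XBP1 splicing, while phosphorylated IRE1 still signals to JNK. Your uninfected control would miss this.

Collect lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours. Blot RTCB, phospho-IRE1 (Ser724), total IRE1 and phospho/total JNK. Divide the infected phospho/total IRE1 ratio by that of time-matched mock. A reproducible rise means active IRE1, especially if IRE1 knockdown removes the band and JNK activation. Report splicing separately. Findings differ between labs, so let these blots decide for your cells.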